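A Listeria innocua survey can suggest that no strain persists in a food plant when the residents have merely been excluded. Some clones yield no DNA fingerprint with one of the two standard enzymes, possibly because of methylation, so demanding both fingerprints erases them.

Likewise, deleting every branch marked non-plant from a gene function hierarchy removes real plant processes filed under animal headings. Each rule loses a whole class that departs from the expected form.

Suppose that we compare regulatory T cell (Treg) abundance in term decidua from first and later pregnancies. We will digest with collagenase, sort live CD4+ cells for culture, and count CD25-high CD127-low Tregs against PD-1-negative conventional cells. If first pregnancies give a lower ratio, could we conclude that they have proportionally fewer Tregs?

Those gates also demand the expected form. Some decidual Tregs express CD127 and would disappear like the resident strains, while PD-1-high FOXP3-negative cells, probably conventional effectors, would be misfiled like the plant processes. A lower ratio could reflect marker expression alone. Reports from other laboratories conflict, so validation belongs in the procedure.

1. Gate decidual Tregs as CD25-high CD26-low, whatever their CD127.
2. Gate conventional cells as CD25-low/intermediate, with a gap below the Tregs and no PD-1 exclusion.
3. Retain CD25/CD127 gates for blood.
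4. Surface-stain spare digest from several donors per group, fix it, and stain for FOXP3 and Helios.
5. Compare each Treg gate's purity and recovery of double-positive cells, and interpret the ratio only if these are similar between groups.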